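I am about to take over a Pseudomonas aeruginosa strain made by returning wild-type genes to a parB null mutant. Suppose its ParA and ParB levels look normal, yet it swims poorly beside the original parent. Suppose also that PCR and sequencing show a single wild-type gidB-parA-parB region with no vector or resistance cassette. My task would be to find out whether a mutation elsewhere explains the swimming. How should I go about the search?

Before searching, I should be sure that the parB region is no longer a candidate. It would be one if the genes had been added by a single crossover and the plasmid were still there. On the evidence of one unquantified observation, such integrants can blot normally while motility and segregation stay defective. Here, though, there is one wild-type copy, with no vector or cassette. The locus is already restored, and restoration corrects the defects caused by the parB disruption. Looking elsewhere is the right next move.

1. I will streak the strain to single colonies and repeat the swimming assay beside the original parent and the null, using one batch of plates. I will measure growth too, since slow growth can also shrink a swimming zone.
2. I will freeze a confirmed poor swimmer and prepare genomic DNA from that same culture, along with DNA from the parent and the null.
3. I will have all three genomes sequenced and align the reads to the same reference. Our own parent is essential, because laboratory stocks can differ from the published sequence.
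4. I will call substitutions and small insertions or deletions, then inspect coverage and read junctions for larger changes. Anything shared with the normally swimming parent comes off the list.
5. I will use the null's sequence to see whether each remaining change was already there or arose during the repair. Flagellar and chemotaxis genes and their regulators get attention first, although a plausible gene name is not proof.
6. I will confirm the leading candidates by PCR and sequencing, then supply the parental version of each gene, with an empty-vector control. If rescue is incomplete, I will replace the candidate allele with the parental one and test again.

The parB region needs no further construction. I will set up the confirmation plates and go ahead with genome sequencing.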